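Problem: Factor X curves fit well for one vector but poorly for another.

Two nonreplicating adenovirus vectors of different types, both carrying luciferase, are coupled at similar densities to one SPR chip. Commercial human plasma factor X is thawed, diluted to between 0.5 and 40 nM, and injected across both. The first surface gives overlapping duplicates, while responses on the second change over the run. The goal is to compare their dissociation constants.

Possible cause: Data like these can arise when traces of active factor Xa accompany plasma-derived factor X onto the chip. Only some adenovirus types are affected, so a well-behaved neighboring surface does not vindicate the reagent. Capsid cleavage is a plausible but unproven explanation, and the interference itself is known only from practical reports.

Remedy: Bring the thawed protein to 125 µM GGACK and hold it on ice for 30 minutes. This permanently blocks the Xa active site while leaving the hexon-binding Gla domain available. Remove excess inhibitor by dialysis at 4°C into pH 7.4 buffer containing 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, then recheck the concentration. Repeat both vectors with this material, including the one that looked fine. Use a new chip, because regeneration cannot reverse proteolytic damage.

Verification: Confirm inactivation with a chromogenic Xa substrate, since gels can overlook trace enzyme. To establish whether Xa was responsible, give inhibited and mock-treated aliquots their own fresh surfaces. If the anomaly survives treatment, investigate aggregation and mass transport, and withhold constants until the curves fit.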